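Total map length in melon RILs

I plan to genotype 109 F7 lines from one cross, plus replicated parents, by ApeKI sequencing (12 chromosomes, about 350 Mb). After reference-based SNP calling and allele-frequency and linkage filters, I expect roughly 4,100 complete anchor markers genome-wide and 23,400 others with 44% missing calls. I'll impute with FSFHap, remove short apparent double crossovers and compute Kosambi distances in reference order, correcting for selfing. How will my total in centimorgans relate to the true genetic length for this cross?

Map length is summed over intervals, so false crossovers accumulate, and with 44% missing calls it is natural to ask whether imputation will create them. For that to happen often, the flanking markers would have to leave the parental haplotype in doubt.

Here they rarely will. Your 4,100 complete anchors average one per 85 kb. Taking a melon map as roughly 1,200 to 1,500 cM, that is one every 0.3 to 0.4 cM. An F7 line carries only about two or three breakpoints per chromosome, so each parental block typically spans a hundred or more anchors. Nearly every missing call therefore lies between close markers from the same parent. The ambiguous ones lie beside real breakpoints, where a wrong choice usually shifts the crossover without adding another. Isolated wrong calls appear as short double crossovers, which you remove, and real double crossovers that tight are rare enough that little true length is lost.

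Your selfing correction handles the roughly twofold accumulation of recombination in these lines, and at this spacing the choice of mapping function hardly matters. Around 2,500 to 3,000 breakpoints across the population implies a sampling error of a few percent.

Provided the reference order is broadly right, your total should be close to the true genetic length of the covered genome for this cross, with no substantial inflation from imputation.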